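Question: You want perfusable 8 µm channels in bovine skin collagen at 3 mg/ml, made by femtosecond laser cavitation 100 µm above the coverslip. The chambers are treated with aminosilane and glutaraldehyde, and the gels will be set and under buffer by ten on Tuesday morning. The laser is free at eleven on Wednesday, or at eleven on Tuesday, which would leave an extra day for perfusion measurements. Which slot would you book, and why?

Model answer: The obvious fear is that a waiting gel will peel from its chamber, but the surface treatment anchors it.

The more important difference is that one slot asks a newly formed network to keep a shape forced on it. A hole pushed open by gas survives only if the walls stay put after the gas leaves, and a young network may fail at this, probably because its crosslinking is unfinished.

Tuesday's gel would be about an hour old. In rat-tail collagen at 4 mg/ml, channels written just after gelation shut as their bubbles collapse. If bovine collagen behaves similarly, the extra day would be gained with nothing to perfuse.

I would book Wednesday, because setting does not establish that collagen is ready for cavitation. About 24 hours of hydrated ageing lets the rat-tail gel retain 8 µm lumens, although for this preparation that is only a starting estimate. To check it, I would cast spares so as to have fresh, day-old and two-day-old gels at the session, and write identical channels in each. Once all gas had gone, which can take two hours, I would examine them by confocal reflectance and perfuse 0.5 µm beads, adopting the earliest age that reliably gave open, continuous channels.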